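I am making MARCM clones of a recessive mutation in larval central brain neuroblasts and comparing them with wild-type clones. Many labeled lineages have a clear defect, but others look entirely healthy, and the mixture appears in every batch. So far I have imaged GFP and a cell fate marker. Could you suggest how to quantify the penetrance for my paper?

Labeled lineages in this tissue have two origins. Some lose tub-GAL80 through recombination and become homozygous mutant. Others descend from a neuroblast that merely turned the transgene off, and they still have a working allele of your gene. Pooling them understates penetrance.

Give one channel to genotype. Use an antibody against your protein or, better, a GAL4-independent marker distal to the FRT on the GAL80 arm, whose loss identifies mutants even when old protein lingers. Another UAS reporter won't help, since both kinds of clone express it. Make the calls blind to phenotype, calculate penetrance among confirmed mutants, and state how many clones failed. Never drop one just for looking healthy.

Alongside, raise siblings identically but skip the heat shock. Divide their neuroblast clones per lobe, counting empty lobes, by the induced value. This estimates the false fraction, which could be around a fifth but varies greatly with the insertion. If your healthy fraction is similar, your data are compatible with complete penetrance.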